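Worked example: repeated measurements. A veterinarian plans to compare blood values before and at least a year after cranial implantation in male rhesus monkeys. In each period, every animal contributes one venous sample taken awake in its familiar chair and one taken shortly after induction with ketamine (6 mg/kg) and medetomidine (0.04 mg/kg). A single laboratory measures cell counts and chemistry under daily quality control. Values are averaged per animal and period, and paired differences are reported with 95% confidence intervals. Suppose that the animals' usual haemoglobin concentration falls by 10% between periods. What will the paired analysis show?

The analysis will show a fall in haemoglobin of about 10%, roughly 1.4 g/dl from an illustrative baseline of 14 g/dl.

We might wonder about averaging awake and anaesthetised samples, since sedation can lower haemoglobin modestly through splenic pooling of red cells and fluid shifts. To create or conceal a change, however, anaesthesia would have to contribute differently to the two periods. Here each animal supplies one sample of each kind in both, with the same drugs, doses and timing.

Suppose sedation lowers the reading by 5%. The first average, from 14.0 and 13.3, is 13.65 g/dl. The second, from 12.6 and 11.97, is about 12.29 g/dl, which is still 10% lower. Even if the drug effect drifted by a few percentage points, averaging with the awake sample would halve that drift.

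Pairing also removes stable differences between monkeys. The interval's width will depend on the number of animals and the scatter of their changes, but with a reasonably consistent decline it should lie wholly below zero.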